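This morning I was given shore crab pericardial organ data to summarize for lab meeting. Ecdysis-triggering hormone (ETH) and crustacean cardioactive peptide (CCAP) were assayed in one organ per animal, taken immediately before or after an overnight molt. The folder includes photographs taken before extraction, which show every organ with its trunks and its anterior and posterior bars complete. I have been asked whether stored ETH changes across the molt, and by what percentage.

The standard calculation, 1 − after/before, misleads when hormone-rich tissue goes missing more often at one stage. For ETH that means the bars, whose loss from delicate molting organs can pass for roughly 95% depletion. CCAP would give no warning, since it is spread throughout and a recovery control has to share the target's location.

Here, though, the photographs show the bars intact in every organ at both stages. The cause of that artifact is absent, so I can use the ordinary comparison.

I will average ETH per organ at each stage and calculate 100 × (1 − mean after / mean before). Each crab contributes one independent value, so I can obtain a confidence interval by resampling animals within stages. My slide will show the individual values, with CCAP plotted separately, and note that all organs were complete.

If the interval supports a decline, I will report that percentage as the net fall in stored ETH. If it spans zero, I will say that these data show no clear change.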